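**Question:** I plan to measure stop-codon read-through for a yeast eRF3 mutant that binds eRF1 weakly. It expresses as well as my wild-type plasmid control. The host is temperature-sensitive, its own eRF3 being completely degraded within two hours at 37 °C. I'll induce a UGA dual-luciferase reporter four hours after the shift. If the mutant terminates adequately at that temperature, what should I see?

**Best answer:** You're using a conditional protein as a null, which can mislead when the disabled molecule stays around and interferes. Damaged recognition domains hamper the enzyme DTX2, for instance, possibly by obstruction, although it works with them deleted.

In assays like yours, lingering eRF3 may keep eRF1 from a weak binder and exaggerate its defect, while residents that self-assemble can hide defects. Reports are mixed, so anyone whose host retains the protein should check by depletion.

Both effects need resident protein, though, and yours is gone two hours before the reporter comes on. You already have a depleted host. Expect read-through near the wild-type control and below empty vector. Run it as planned, dividing the stop reporter's firefly/Renilla ratio by the sense reporter's and multiplying by 100. A reproducible excess belongs to your mutant at 37 °C.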